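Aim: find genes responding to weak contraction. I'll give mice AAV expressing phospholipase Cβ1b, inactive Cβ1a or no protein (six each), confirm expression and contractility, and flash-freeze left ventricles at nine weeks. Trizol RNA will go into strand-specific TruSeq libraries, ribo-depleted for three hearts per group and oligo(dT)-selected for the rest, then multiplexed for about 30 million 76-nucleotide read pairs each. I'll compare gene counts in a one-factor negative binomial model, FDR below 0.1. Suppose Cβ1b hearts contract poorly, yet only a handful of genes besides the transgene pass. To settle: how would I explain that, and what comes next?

Before reading a short list as biology, I need to ask what separates these hearts besides the construct. Within every group, three libraries are ribo-depleted and three are oligo(dT)-selected, and those methods sample different RNA populations. Depletion retains histone messages, many noncoding RNAs and unspliced transcripts, while oligo(dT) favours polyadenylated RNA and its 3′ ends. Many genes will differ severalfold between methods, and many ordinary messages will shift appreciably. One normalisation factor per library cannot remove gene-specific effects.

It is tempting to think this cancels because the groups are balanced. It largely does cancel in the fold changes, but it stays in the variance. My one-factor model treats the gap between methods as variation among replicate mice. A twofold method effect adds a standard deviation of about 0.5 log2 units, against perhaps 0.2 from biology for a well-expressed gene. That would increase the standard error nearly threefold and could easily bury a 1.5-fold response. Sharing dispersion information across genes can spread the penalty further. The transgene could pass simply because its change is huge, so it gives me little reassurance about sensitivity.

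I would therefore attribute the short list first to power lost through unmodelled library type, and would not conclude that the ventricle barely responds. I expect PCA to split the samples mainly by preparation method.

Since I have not made the libraries, I would use one method for all eighteen. With data already collected, I would refit the raw counts with library type plus treatment, which the balanced design allows at the cost of one degree of freedom. I would compare Cβ1b with both controls and check that fold changes agree between methods. Dispersions should fall, and any masked response should emerge. Only if the list stayed short, with tight intervals around no change, would I conclude that the transcriptional response is small and turn to calcium handling and protein phosphorylation.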